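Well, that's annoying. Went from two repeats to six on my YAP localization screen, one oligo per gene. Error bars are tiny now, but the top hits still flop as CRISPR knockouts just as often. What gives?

Your top hits are probably off-target effects. Repeats reduce random noise, but an oligo silences the same unintended transcripts every time, so six repeats just measure that effect more precisely. With one oligo per gene, you can't separate the gene from the oligo.

I'd go back to two repeats and put the effort here:

- Retest the top 50 to 100 genes with three or four independent siRNAs each, in separate wells at about 5 to 10 nM. Require at least two to agree.
- Check your existing data for seed effects. If oligos sharing guide positions 2 to 8 score alike regardless of target, move those hits down the list.
- Plot YAP's nuclear to cytoplasmic ratio against cell count. Sparse, spread cells have more nuclear YAP, so toxic oligos can score reproducibly. Compare them with controls at matching density.

Less often, the knockout is what's misleading, because editing is incomplete, cells compensate, or cells lacking an essential gene get outgrown. Suspect that when several independent siRNAs agree. Confirm protein loss and assay within about a week of editing, or use CRISPRi.

For a quick verdict on a few favorites, order C911 controls, which keep the seed but disrupt on-target cleavage. If the phenotype persists, it's off-target. Before building a project on any survivor, rescue it with an siRNA-resistant cDNA.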